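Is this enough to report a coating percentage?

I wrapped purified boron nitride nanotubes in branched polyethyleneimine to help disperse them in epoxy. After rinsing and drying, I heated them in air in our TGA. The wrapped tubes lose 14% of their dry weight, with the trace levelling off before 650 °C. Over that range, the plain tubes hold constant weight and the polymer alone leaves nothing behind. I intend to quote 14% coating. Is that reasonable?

Best answer: It is. Weight loss can exaggerate a polyamine coating on oxidized carbon nanotubes, because the carbon apparently burns together with the polymer even when the uncoated control is stable. In that case you would quantify the coating through its nitrogen content.

Your tubes, however, are boron nitride. They have no carbon framework to burn and generally resist oxidation until around 800 °C, well beyond where your trace levels off. Subtract the control's loss as usual, which here is zero, and quote 14 wt% polymer along with your heating conditions.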